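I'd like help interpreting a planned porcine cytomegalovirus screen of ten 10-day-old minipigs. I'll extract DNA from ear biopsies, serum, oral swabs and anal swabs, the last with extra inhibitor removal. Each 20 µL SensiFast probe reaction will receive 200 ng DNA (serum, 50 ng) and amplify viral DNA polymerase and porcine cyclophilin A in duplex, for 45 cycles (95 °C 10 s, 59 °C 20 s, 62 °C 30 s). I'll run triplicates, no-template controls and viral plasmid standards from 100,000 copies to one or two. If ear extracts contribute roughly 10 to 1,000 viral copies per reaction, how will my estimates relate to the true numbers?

If I imagine these estimates turning out wrong despite clean blanks, tight triplicates, a linear standard curve and strong cyclophilin signals, I have to ask what none of those tested. As described, the plasmid standards contain no pig DNA, so they amplify alone, while virus in an ear extract shares its tube with a second, much larger reaction.

How much larger? At roughly 6 pg per diploid cell, 200 ng represents about 35,000 cells, or 70,000 cyclophilin copies, and more if the primers recognise pseudogenes. Against 1,000 viral copies, that is a lead of about six cycles, and against ten copies, about thirteen. The host reaction will therefore be approaching or at its plateau before the scarcer viral targets become detectable. By then, accumulated product is tying up polymerase and reagents are being consumed, so the viral curve can rise late, flatten or never cross the threshold. A delay of just two cycles means roughly a fourfold underestimate, and running 45 cycles won't restore the lost efficiency. Limiting the cyclophilin primers could prevent this, but I see no such step, so I think interference is likely.

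I also wonder about inhibitors from skin, such as melanin. These should be minor in a well-purified extract, and substantial inhibition would delay cyclophilin too. Competition leaves that control looking perfect.

I therefore expect your ear estimates to fall below the true numbers, increasingly so as the load drops. Samples near 1,000 copies may be reasonably close, while those with tens to perhaps a couple of hundred are likely to be substantially underestimated or falsely negative, though the exact boundary needs measuring. I would quantify the virus in singleplex, with cyclophilin in separate wells. To keep the duplex, first spike 10, 100 and 1,000 plasmid copies into 200 ng of virus-negative pig DNA, and reduce the cyclophilin primers until duplex and singleplex results agree.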